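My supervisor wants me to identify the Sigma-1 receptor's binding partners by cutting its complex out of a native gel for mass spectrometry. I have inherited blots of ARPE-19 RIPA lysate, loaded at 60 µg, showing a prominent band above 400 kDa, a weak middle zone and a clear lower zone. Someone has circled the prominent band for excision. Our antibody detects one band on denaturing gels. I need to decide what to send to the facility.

The whole partner list depends on whether the circled band contains receptor. In this much RIPA lysate, it is probably antibody background, and our denaturing result cannot vouch for native specificity. Any slice of lysate will yield protein identifications, so I could get a convincing list from the wrong place.

Before cutting, I will blot parental and knockout extracts together under native conditions, at about 25 and 60 µg. Persistence in the knockout would disqualify the top band as a guide, whereas fading with load would only be suggestive. I need my own check because this pattern has not been established across cell lines and antibodies.

I will also treat live cells with 2 µM BD-1047 for three hours. If the middle and lower zones vanish in the knockout, and middle/(middle + lower) rises with this antagonist, the middle is my oligomer region. I will send that slice with a matching knockout slice. Any hits will still need independent confirmation, since migrating together does not demonstrate binding.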